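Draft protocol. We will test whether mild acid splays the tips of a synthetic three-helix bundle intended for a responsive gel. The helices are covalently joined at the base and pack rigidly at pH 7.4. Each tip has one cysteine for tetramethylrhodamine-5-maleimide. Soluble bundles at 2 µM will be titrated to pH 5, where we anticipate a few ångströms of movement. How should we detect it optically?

Comments. The labels will sit almost flush with a stiff scaffold and remain within reach after it moves. In such arrangements, any signal requiring a precise fit between labels may respond more to their release from constraint than to the added distance.

The tempting choice here is the 520 nm absorbance of stacked rhodamines. Frayed tips could allow better stacking than packed ones, making a successful design appear to tighten. This dye behaves that way at one ion channel site, probably through easier alignment. Whether your bundle does so needs testing.

Because dimer formation involves orientation as well as proximity, base the measurement on homo-FRET, in which neighbouring dyes share excitation and lose polarization.

1. Prepare bundles with 0.1 and 0.6 dye per helix, giving mostly single and mostly multiple dyes among labelled trimers.
2. Titrate both. Splaying may increase anisotropy with heavy labelling, but transfer is nearly saturated at such short range, so check sensitivity with known packed and splayed forms and do not take a flat result as ruling out movement. If sparse anisotropy also moves, account for altered dye motion before interpreting the difference.
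3. Make sure that mean lifetime is independent of pH and labelling.
4. Calibrate A520/A554 against known packed and splayed forms, and use it solely to identify the state.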